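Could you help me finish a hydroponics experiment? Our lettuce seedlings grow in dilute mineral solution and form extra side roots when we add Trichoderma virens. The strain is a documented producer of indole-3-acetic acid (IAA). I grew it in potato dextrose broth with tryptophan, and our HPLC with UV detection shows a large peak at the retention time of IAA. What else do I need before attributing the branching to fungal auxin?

Grow the fungus in your hydroponic solution beside the broth, each with and without 10 mM tryptophan, including uninoculated controls. Known producers can yield no detectable IAA in dilute medium, even with tryptophan, while still stimulating branching.

Other metabolites can share IAA's retention time, so check the extracts on silica plates with van Urk and Salkowski spray. Require the standard's position and colour, strengthening with tryptophan, and extract activity in Arabidopsis DR5::GUS auxin reporter seedlings. If only the broth passes, your explanation remains unsupported, although trace or root-induced production is possible.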